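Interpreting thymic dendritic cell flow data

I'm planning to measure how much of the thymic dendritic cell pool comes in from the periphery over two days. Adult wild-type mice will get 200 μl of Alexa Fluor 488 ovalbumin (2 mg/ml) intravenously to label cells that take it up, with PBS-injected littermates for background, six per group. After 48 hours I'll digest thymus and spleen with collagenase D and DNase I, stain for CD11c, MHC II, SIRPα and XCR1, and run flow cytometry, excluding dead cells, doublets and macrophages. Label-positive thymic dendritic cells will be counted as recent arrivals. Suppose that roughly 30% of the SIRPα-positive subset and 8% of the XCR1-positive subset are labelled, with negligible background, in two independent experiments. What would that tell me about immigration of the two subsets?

The inference depends on a dendritic cell being able to acquire label only outside the thymus, so the first thing to consider is where the ovalbumin goes. You are injecting 400 μg of a soluble protein of about 45 kDa, giving initial blood levels of very roughly 200 μg/ml. The blood-thymus barrier is incomplete, and SIRPα-positive dendritic cells around thymic vessels efficiently capture circulating proteins of this size within hours. Cells already in the thymus will therefore be labelled, and many will still carry the dye at 48 hours.

That effect could account for your entire signal. It also predicts the subset difference, since the mainly medullary XCR1-positive cells have less access to blood-borne protein. Those cells largely develop within the thymus from precursors, so their 8% more likely reflects local uptake or transfer from neighbours. PBS controls only establish autofluorescence, and the spleen only confirms that labelling worked. Neither shows where a thymic cell met the protein.

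The opposite error is also possible, because cells that took up little protein, or formed after it cleared, would arrive unlabelled. This is probably the smaller problem, but it means that 30% isn't a secure upper limit either.

Your result would show that SIRPα-positive cells more often capture and retain circulating ovalbumin, but it would give neither an immigration rate nor a ratio between the subsets, even though SIRPα-positive cells do include immigrants. A harvest 30 to 60 minutes after injection should reveal substantial labelling before much migration could occur. To measure entry, transfer congenically marked dendritic cells and count donor cells in the thymus at 48 hours. For the fraction of the endogenous pool supplied from blood, use congenic parabiosis over a longer time course, bearing in mind that it also captures precursor entry.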